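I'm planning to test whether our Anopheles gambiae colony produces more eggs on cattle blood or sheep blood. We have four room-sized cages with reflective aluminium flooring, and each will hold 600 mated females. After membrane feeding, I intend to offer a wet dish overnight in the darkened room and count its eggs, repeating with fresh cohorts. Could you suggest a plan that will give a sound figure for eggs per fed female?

Before comparing bloods, find out where the eggs end up. In cages like yours, Anopheles gambiae offered an unlit dish often lay on the floor. Dish counts could then understate output on both bloods, and any difference between cages in the fraction missed could pass for an effect of diet.

1. Run two pilot collection nights exactly as you propose, cleaning all four floors beforehand and searching them each morning. If they hold very few eggs, keep your dark collections and go to step 4.

2. Otherwise, fix a dim lamp over each dish and leave it on through the entire dark period. Light probably concentrates laying on the dish. The brightness is a matter of judgement, and I would begin with the least that visibly marks the dish out. You can run routine collections like this, but the size of the benefit is something your own cages will have to show.

3. Alternate lit and unlit nights using one blood source. Mark the dish position and keep to it, clean the floor before every night, and count dish and floor separately. Compare dish eggs divided by dish plus floor eggs, since raw numbers also vary with how many females are ready to lay.

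4. For the main experiment, allocate two cages to each blood at random and swap the allocation between cohorts. Match female age and collection timing, record how many females engorge, and treat each cage run as a replicate. If appreciable numbers still land on the floor, add them to the dish count before dividing by fed females. Look at the floor before reading any sparse dish as a sign of inferior blood.

If the pilot shows floor laying and a better share in the lit dish, run the whole comparison with identical lamps in all four cages on every collection night.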